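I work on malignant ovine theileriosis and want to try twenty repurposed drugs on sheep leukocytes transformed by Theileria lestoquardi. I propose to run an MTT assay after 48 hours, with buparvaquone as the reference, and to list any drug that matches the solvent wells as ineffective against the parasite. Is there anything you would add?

Your ineffective list could include drugs that work. With T. annulata, host cells can grow normally for days despite a parasite reduction comparable to buparvaquone's. That has not been established for T. lestoquardi, but MTT cannot rule it out.

First confirm that DAPI and anti-H3K18me1 reveal parasite nuclei in your line. Then treat for 48 hours with each drug at 10 µM, solvent alone, or 50 ng/mL buparvaquone. Photograph 30 fields for each, and judge all twenty drugs by whether parasite nuclei per leukocyte drop below the solvent value.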